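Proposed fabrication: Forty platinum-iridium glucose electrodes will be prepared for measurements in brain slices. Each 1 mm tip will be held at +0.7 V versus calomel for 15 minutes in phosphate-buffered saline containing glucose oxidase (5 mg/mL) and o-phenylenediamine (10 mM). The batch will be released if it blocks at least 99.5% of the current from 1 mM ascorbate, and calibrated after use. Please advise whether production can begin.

Review: The release test examines what the coating keeps out, although the same deposition also decides what it holds. These properties can come apart when the precursor is dilute. Growth continues until the surface is sealed, however little catalyst has been enclosed by then. Concentrated precursor may enclose more through precipitation, but that explanation is tentative.

All forty electrodes could thus pass while carrying little active oxidase. Ascorbate would make up a much larger share of their signal, its fluctuations could be read as glucose changes, and the weakness would emerge only after the slices had been used.

I would ask for a pilot first. Monomer concentration can govern enzyme loading, and the large excess of enzyme in this bath offers no assurance. Relative to 300 mM, a 10 mM bath can give around fiftyfold less glucose sensitivity while still meeting your blocking criterion. The literature is divided, so test the direction here with about six electrodes at each concentration.

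Make 300 mM the default, and accept a dilution only if its glucose response matches those controls. At 300 mM, enzyme can probably be reduced to 1 mg/mL without loss. Finally, calibrate before use, and base release on the ratio of ascorbate current to glucose current at the concentrations expected in the slices.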